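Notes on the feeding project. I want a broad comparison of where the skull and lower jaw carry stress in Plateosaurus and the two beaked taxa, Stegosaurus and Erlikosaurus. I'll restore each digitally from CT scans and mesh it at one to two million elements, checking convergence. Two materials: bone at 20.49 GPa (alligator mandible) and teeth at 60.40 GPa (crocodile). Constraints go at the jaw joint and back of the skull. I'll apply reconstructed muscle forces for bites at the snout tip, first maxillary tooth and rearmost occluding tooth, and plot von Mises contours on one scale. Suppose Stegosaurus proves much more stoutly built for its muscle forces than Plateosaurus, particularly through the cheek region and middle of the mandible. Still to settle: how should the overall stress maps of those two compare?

Stegosaurus should show lower overall stress than Plateosaurus. On the shared scale, more of its skull and lower jaw will plot in cool colours, while Plateosaurus will show larger areas of high stress, with the clearest contrast through the cheek and middle of the mandible.

The reason is the amount and arrangement of bone relative to load. Material properties and constraints are the same, so the differences come from geometry and muscle force. Axial stress falls as cross-sectional area rises, and bending stress in a beam-like jaw falls roughly with width times depth squared. As a rough illustration, a mandible 40% deeper carries about half the bending stress under the same moment.

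The ranking should hold at all three bite positions, although the hot spots will move. Tip bites load the length of the snout and jaw in bending, whereas rear bites generate higher bite forces and load the bone around the back of the tooth row. Both models will have local peaks at the constraints and bite points, so I'll compare the broad fields away from those nodes.

Could leaving out the keratin beak of Stegosaurus change this? It would have to redirect load through much of the skull. The beak was a sheath over the front of the jaws, and keratin, at roughly a few GPa, is much less stiff than the modelled bone. It would spread contact loads and reduce stress in the bone beneath it, mainly during tip bites, but the cheek and mid-mandible would still transmit essentially the same forces and moments. Omitting it, if anything, overstates stress at the front of the already less stressed animal.

The two-material models are adequate for this comparison. Expect a generally low-stress Stegosaurus beside a Plateosaurus with higher stresses in its slender cheek bars and mid-mandible.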